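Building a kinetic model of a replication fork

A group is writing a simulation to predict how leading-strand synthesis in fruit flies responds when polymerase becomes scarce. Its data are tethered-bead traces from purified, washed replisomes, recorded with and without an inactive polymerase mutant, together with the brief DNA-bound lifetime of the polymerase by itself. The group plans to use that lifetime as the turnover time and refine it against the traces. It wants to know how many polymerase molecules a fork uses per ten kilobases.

The prediction depends on whether polymerase turns over at the fork at all. Contact with a helicase can stretch a lifetime of seconds into minutes, so the isolated value could overstate demand roughly a hundredfold. The mutant traces cannot correct this by themselves, because inactive polymerase may also stabilize the helicase.

Model run length as L ≈ v/(k₀(c) + k_ex·c). Here v is speed, c is mutant concentration, k_ex is the displacement constant, and the spontaneous stopping rate k₀ is free to vary with c. Constrain the terms as follows.

1. Collect the decisive missing condition, which is active polymerase at the mutant's concentration. The mutant must also lack exonuclease activity. If both enzymes extend runs equally over the washed baseline, favor stabilization. If mutant runs are shorter than active runs, favor exchange.
2. Give the mutant to helicase alone. Longer unwinding supports stabilization. Note the unwinding speed so that you do not count such motion as synthesis.
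3. Tabulate uninterrupted runs and total lengths separately. Call a pause when speed stays below a tenth of the mean for three seconds or more. Determine resolution from inactive tethers and exclude unresolved bins from exponential fits.
4. Search for restarts when only mutant is free. These indicate that the original polymerase stayed through the pause.
5. Assemble forks with mutant and offer active enzyme. A lack of rescue counts against exchange.
6. Follow bulk products over time with saturating mutant. Normal growth that ends near the unchallenged single-molecule total length suggests replacement after dissociation and shows that the mutant competes.

If these tests favor retention, let the simulation recruit polymerase only after the resident leaves, and estimate demand as ten kilobases divided by the mean total length one resident makes. Treat gains near the resolution limit cautiously. Extra binding to the helicase is inferred, and displacement could still matter at higher concentrations or on the lagging strand, so measure across the range you intend to simulate.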